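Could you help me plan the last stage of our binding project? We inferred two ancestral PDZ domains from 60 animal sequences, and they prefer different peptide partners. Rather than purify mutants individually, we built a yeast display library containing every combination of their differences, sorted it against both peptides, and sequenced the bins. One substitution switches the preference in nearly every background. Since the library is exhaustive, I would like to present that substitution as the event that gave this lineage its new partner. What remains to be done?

The usual approach is to credit the substitution that best reproduces the switch, but that assumes it occurred on this branch. Your library exhausts a list inferred from 60 sequences, and the list may be wrong. Sparse sampling can collapse several later gains into one ancient change, while leaving both ancestral binding preferences correct. I would proceed in this order, putting most effort into the first three steps.

1. Search genomes and transcriptomes for every usable homolog. Include close outgroups and sample deeply within lineages, since their earliest branches can reveal that the residue arrived late.

2. Infer a new tree and both ancestors, and rewrite the list of differences. Drawing more ancestors from the old alignment would preserve its bias.

3. Trace each candidate across the tree, recording posterior probabilities at both nodes and the number of origins. Separate nested carriers whose early relatives lack the residue point to convergence. Repeat with subsets of increasing size to see whether placement stabilizes. The evidence for this error is limited to one family, so I cannot give you a target number of sequences.

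4. Inspect the natural codons. Where a replacement requires two or three nucleotide changes, look for lineages with intermediate residues. That distance warrants caution but does not exclude the replacement.

5. Build the next library on the revised older domain. If candidates are too numerous, begin with those within about 10 Å of the peptide and retained in most descendants. Include combinations to detect interactions, and retest the best candidate in another reconstruction. Keep modest effects in view, because the historical substitution may be weaker than your current favorite.

6. Name a likely cause only when its branch assignment and binding effect both survive. Yours may well do so. For now, report that it suffices in the backgrounds tested and that its date depends on the available sampling.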